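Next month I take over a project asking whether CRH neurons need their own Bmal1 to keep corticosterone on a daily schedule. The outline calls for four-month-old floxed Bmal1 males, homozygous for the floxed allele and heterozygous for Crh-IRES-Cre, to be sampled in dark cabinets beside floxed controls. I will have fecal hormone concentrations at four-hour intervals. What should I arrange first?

I need a stain first. One Cre copy leaves BMAL1 in these males' paraventricular CRH neurons, so unchanged rhythms could mislead me. Two copies clear it and dampen the rhythm in darkness. Since results vary between labs, I'll co-stain CRH and BMAL1 in our floxed males carrying zero, one or two copies, perfusing all at CT 6. If one suffices, the outline stands. If only two work, I'll breed homozygous knockouts plus homozygous Cre-only controls to expose knock-in side effects. If those controls are abnormal, or neither dose works, I'll delete the gene another way.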